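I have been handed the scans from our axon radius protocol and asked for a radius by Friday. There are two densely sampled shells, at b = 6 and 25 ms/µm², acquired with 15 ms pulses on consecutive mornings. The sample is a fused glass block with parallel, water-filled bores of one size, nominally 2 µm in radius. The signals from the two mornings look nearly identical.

The usual first move is a spherical-mean cylinder fit, and it suits this job. In brain I would also demand a matching spherical-variance radius, because glial processes can inflate both estimates, generally the mean more, without harming repeatability. But this sample is glass with uniform bores, so there is no second water compartment.

I will take y = √b times the normalized spherical mean and solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). For κ = 7γ²G²δ/(48D₀), I need the gyromagnetic ratio, gradient amplitude, pulse duration and water's diffusivity at scan temperature. I will report the result as bore radius.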